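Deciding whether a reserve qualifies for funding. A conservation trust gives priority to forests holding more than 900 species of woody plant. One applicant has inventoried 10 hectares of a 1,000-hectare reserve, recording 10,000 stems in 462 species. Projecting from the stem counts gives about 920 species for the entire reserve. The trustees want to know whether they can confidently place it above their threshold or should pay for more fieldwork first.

The decision rests on the projection's standard error. Fisher's classical variance levels off at α ln 2, giving a standard error near 8 and an apparent pass. However, it ignores that 99% of the reserve went unsampled.

Recompute from the observed species s, stems n, sampled area a and total area A. After testing the logseries fit, solve s = α ln(1 + n/α), and set ω = aα/n and S = α ln(1 + A/ω). With U = S − s, x = a/(a + ω) and X = A/(A + ω),

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The two terms represent chance variation in the unseen species and uncertainty in the fitted parameter. Here α is about 100 and the standard error is about 32, four times the classical value. The 95% interval, S ± 1.96 standard errors, runs from roughly 860 to 985, so qualification is not established.

Further sampling is justified, especially as this interval excludes clumping and assumes that the logseries holds throughout the reserve. Field validation extends only to doubling the sampled area.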